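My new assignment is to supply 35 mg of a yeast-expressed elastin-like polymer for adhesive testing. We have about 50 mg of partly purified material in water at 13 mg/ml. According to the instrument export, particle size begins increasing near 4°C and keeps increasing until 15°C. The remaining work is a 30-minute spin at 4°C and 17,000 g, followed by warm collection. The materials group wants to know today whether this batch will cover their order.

The spin temperature sits at the very start of the aggregation range. Most polymer should therefore survive clarification, but extra minutes will pellet more. Losing roughly a third over half an hour would miss the order, whereas losing a fifth in a brief spin might meet it. Those fractions are borrowed from another construct and need checking. Starting at two minutes, I'll test aliquots, measure the pellet's share of total polymer on volume- and dilution-corrected gels, and stop once contaminants clear. Urea can wait, since 4 M may put warm precipitation out of reach.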